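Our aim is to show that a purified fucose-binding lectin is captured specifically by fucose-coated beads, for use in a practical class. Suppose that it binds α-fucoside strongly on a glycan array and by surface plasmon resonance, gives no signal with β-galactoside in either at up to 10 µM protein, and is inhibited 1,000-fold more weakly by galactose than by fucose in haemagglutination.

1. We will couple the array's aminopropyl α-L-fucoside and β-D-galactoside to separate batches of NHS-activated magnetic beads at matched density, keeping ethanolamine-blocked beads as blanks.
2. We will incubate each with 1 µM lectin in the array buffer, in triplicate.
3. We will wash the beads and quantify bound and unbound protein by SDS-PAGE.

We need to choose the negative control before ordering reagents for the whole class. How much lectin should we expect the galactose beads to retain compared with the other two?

A thousandfold preference for fucose does not by itself guarantee empty galactose beads. Closely packed sugars can hold a multivalent lectin through several weak contacts, and once the fucose beads are saturated, adding more protein would mainly raise the background. So I want to know whether 1 µM is high enough for that weak binding to matter.

The array makes this very unlikely. It already presents the galactoside many times over on a surface, and it gave no signal at ten times the planned protein concentration. Surface plasmon resonance agrees, and it could have revealed a short-lived interaction that array washing removed. The beads may differ somewhat in sugar density, but I see no reason to expect that to overcome such a margin. Nor does the weak inhibition of haemagglutination trouble me, since free galactose at high concentration, in both anomeric forms, can occupy a site that barely recognizes a tethered β-galactoside.

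I also wonder whether moving to beads introduces something else for the lectin to stick to. The glycosides, linker and buffer are those used on the array, which leaves the bead surface as the main new ingredient. The ethanolamine blanks measure that directly, and matching the coupling density keeps the comparison between sugars fair.

I therefore expect, with good confidence, that the galactose beads will retain about as little lectin as the blanks and far less than the fucose beads. On the gel, that should mean a faint or absent bound band, with nearly all the protein in the unbound fraction. The β-galactoside is a suitable negative control, and I would order the reagents as planned.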